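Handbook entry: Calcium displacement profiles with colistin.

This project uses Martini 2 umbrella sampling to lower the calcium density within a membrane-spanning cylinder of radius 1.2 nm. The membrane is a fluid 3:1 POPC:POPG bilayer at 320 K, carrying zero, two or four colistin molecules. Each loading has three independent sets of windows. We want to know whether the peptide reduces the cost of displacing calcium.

Profiles like these can mislead in Martini 2 lipopolysaccharide membranes, where calcium depletion can freeze the core sugars with their ions and water, and colistin makes that happen sooner. This bilayer contains only phospholipids and has no such sugar layer, so use the standard analysis.

1. Discard the equilibration period of each window, because ions and peptides need time to adjust to the restraint.
2. Confirm that adjacent histograms overlap, because gaps leave their relative free energies poorly determined.
3. Combine the windows with WHAM or MBAR to remove the bias. Compare early and late blocks to detect drift.
4. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ is the calcium count per unit area. This separates the preferred density, ξ₀, from the stiffness, k.
5. Estimate uncertainties from the independent sets, because consecutive frames are correlated.
6. Compare the loadings directly. A decrease in k beyond its uncertainty means that colistin makes calcium easier to displace from its preferred density in this model.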